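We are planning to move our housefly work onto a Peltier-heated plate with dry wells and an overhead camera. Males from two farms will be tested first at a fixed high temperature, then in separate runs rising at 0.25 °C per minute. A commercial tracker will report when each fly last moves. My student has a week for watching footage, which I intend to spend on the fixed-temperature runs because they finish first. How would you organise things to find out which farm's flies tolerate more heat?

Divide that week between the two kinds of run, covering both farms in each. Footage from the fixed temperature cannot tell you even the sign of the error on the ramp. For male houseflies in submerged vials, tracked last movement precedes an observer's call under constant heat, while the same noise threshold gives a higher CTmax than the observer's on ramps. Whether dry wells and your tracker behave that way is unknown, so you need your own paired scores.

Subtract the student's value from the tracker's for each fly watched. Within each assay, test whether scoring method matters and whether its effect differs between farms.

For the ramps, plot activity against temperature and replay any fly whose endpoint comes long after its activity collapses. At your rate, a call eight minutes late adds 2 °C. Until the check is done, regard a high CTmax as the likelier mistake.

Then settle each assay separately. Accept the tracker if it matches. Report a steady offset and compare farms within that assay only. If the offset differs by farm, score that assay manually.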